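A histogram of DNA differences between individuals sometimes has two humps away from zero. A model allowing one population expansion follows the dominant hump, so sites with the same history can receive very different dates.

Livestock geneticists may likewise assume that a DNA-based breeding prediction contains no noise. Pedigree and genotyping errors probably add some, and forcing it into the genetic variance should shrink the prediction's estimated correlation with the trait.

In both cases, the estimate pays for an untested restriction.

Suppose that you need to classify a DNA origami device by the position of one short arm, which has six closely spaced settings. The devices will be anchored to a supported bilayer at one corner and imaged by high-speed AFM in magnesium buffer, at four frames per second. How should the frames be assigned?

The object can swivel while being recorded, so stillness would be your untested restriction, and arm position, like the date or correlation, would bear the error. With tethered proteins, motion between lines misleads static matching even when the tip is known and tilt restricted. Suspect spurious arm settings here too, and check as follows.

1. Simulate images line by line, starting with jitter standard deviations of 0.9 nm laterally, 2.5° in tilt and 5° in-plane.
2. Adjust these protein-derived values generously to span your frames' raggedness.
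3. Test whether static matching recovers the simulated settings.
4. If it fails, train a classifier and denoiser on distorted and clean pairs, and validate on held-out trajectories.
5. Assign each setting before fitting its orientation to the denoised frame.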